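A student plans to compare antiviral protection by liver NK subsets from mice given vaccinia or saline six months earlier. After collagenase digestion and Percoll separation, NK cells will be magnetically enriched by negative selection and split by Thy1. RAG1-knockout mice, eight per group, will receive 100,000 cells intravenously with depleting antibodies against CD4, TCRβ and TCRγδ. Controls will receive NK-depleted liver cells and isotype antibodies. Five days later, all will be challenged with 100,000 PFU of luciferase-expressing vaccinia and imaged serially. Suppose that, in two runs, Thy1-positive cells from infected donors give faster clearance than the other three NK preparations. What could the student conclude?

I want to follow the cells, because Thy1 also marks T cells, and an infected donor's liver will contain vaccinia-specific memory T cells. Digestion and Percoll recover both populations. Negative selection removes most T cells, but the survivors will concentrate in the Thy1-positive fraction, exactly where the protection appears. A RAG1-knockout host would then give them room to expand.

How many would get that far? If I assume roughly 1 to 5% contamination, each mouse receives 1,000 to 5,000 T cells. Perhaps a few percent recognise vaccinia, giving tens to a few hundred. Many injected cells are lost without engrafting, and at something like 10% engraftment I am down to a handful or a few tens. These then face the antibodies. Anti-TCRβ covers CD8 as well as CD4 cells, and anti-TCRγδ covers the remaining lineage, with five days to act before challenge. Even 90% depletion leaves about zero to a few relevant cells per mouse. For those to speed clearance consistently across two runs, I would need both poor enrichment and substantial failure of depletion. That is possible but unlikely, and staining recipient liver and spleen at the end, including intracellular CD3 to catch cells with masked receptors, would check it.

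I also wonder whether Thy1 simply marks NK cells that survive transfer or work better regardless of history. The Thy1-positive cells from saline donors address that, while the Thy1-negative cells from infected donors argue against a general effect across all NK cells.

I think the student can conclude that prior vaccinia infection leaves a long-lived, memory-like protective capacity in the liver's Thy1-positive NK population, transferable to mice lacking their own T and B cells. The experiment does not establish that the protection is specific to vaccinia, which would require challenge with an unrelated virus.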